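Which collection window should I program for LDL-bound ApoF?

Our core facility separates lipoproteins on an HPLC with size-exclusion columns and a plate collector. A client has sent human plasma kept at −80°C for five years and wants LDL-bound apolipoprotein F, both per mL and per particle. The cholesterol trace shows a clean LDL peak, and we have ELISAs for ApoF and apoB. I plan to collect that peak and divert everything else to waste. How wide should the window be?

Keep collecting until past albumin, and add the ApoF eluting near 96 kDa to the ApoF in the LDL peak. At −80°C, ApoF gradually comes off LDL and forms this later peak. After five years, your planned window would send most of the protein you want to waste, however clean the cholesterol trace looks.

1. Measure plasma lipids, then filter at 0.45 µm. The order matters because filtration can remove up to half the triglyceride.
2. Run size standards and confirm that your columns resolve LDL, 470 kDa and 96 kDa. If they cannot, use two Superose 6 columns in tandem, with a 250–500 µL load and 1 mL fractions.
3. Locate LDL by cholesterol, and assay ApoF in every well from before LDL until beyond albumin.
4. Divide the profile at its valleys. Within each peak, total the concentration times the volume of each fraction.
5. Calculate **original LDL-bound ApoF = LDL-peak ApoF + 96 kDa-peak ApoF**. Leave out the 470 kDa peak, an HDL-associated pool that appears stable in storage.
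6. Divide by the plasma volume injected for the concentration. For the per-particle value, divide moles of summed ApoF by moles of apoB in the entire LDL peak. A narrow apoB window inflates the ratio, because the released ApoF came from all the LDL.
7. Check that the three peaks together contain about 90% or more of the ApoF loaded, as measured in unfractionated plasma.

Tell your client that the values are reconstructions and that any groups being compared need similar storage times. The evidence is limited and comes from one laboratory, so exact recovery in individuals is unproven and no fixed correction factor is justified. Check your own system with fresh plasma, which should give no 96 kDa peak.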